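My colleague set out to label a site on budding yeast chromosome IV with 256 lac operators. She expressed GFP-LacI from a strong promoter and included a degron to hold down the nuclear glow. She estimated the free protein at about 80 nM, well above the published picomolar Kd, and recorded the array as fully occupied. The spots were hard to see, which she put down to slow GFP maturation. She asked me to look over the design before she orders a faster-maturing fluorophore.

The assumption of full occupancy is the weak point. Degradation strips bound LacI from operators, raising the apparent Kd by 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. Because LacI dissociates slowly, spots can be around fifteenfold dimmer than with stable protein at equal background. Maturation would account for less than twofold.

She should delete the degron, switch to a weak promoter, and compare spots at matched nuclear background. That ratio needs measuring, since the evidence covers only one degron and direct interference with binding may contribute.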